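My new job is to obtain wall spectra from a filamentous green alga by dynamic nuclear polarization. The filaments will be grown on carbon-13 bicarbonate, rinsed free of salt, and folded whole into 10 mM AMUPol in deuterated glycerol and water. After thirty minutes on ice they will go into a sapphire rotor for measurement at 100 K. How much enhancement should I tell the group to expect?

I notice that we are taking a barrier's permeability on trust. Water passing through something tells me little about larger species, and if they are stopped, whatever lies beyond seems indifferent to them. Cell biologists can miss lipid transfer between cells separated by a fine-pored membrane, possibly because it retains the particles carrying the lipid. The physics may be different here, but the mistaken inference would be the same.

What has to travel in my case is the radical, and the obstacle is the wall's own packed polysaccharide. Any shortfall would lower the enhancement, and we might decide that this alga needs impossibly long acquisitions.

I cannot promise a number. I do know that intact fungal mycelium can yield no enhancement regardless of mixing time, while grinding it in the radical solution yields around 30, probably because the radical then gets near the polymers. That is thin evidence to carry over to an alga, but enough to put access ahead of delicate handling in a pilot. I will prepare two 5 mg portions with 50 µL of solution each, folding one and grinding the other for 10–15 minutes. I will compare microwave on/off ratios on the wall's anomeric carbon peaks, since glycerol can be enhanced regardless, and quote the group the figure from the better preparation.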